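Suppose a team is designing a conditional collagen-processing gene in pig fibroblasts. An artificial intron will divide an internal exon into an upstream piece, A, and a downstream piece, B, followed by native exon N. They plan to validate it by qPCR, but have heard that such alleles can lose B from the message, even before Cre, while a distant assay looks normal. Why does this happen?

B disappears when the cassette's donor joins N's acceptor, removing everything between them. Cre deletes the cassette's branch point but spares that donor, and at an affected locus skipping rises from a minority of transcripts to essentially all. What favours this route is less certain: candidates include competition between donors, weak recognition of B and very long flanking introns.

The assay's behaviour follows from counting. Let I, S and R be the amounts of intact, skipped and cassette-retaining message, relative to wild type.

A distant junction measures I + S + R.

The B–N junction measures I + R.

The first can thus stay normal while I falls. Calculate each as 100 × 2^(−ΔΔCt), and their difference roughly estimates S. To identify the forms, sequence RT-PCR products from the preceding exon to N and to a later exon.

If B's length is not divisible by three and A–N reaches an early stop, S can still form but should be inactive. Choose such a site and, since results are mixed across labs, measure both junctions in wild-type, unrecombined and recombined pig cells.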